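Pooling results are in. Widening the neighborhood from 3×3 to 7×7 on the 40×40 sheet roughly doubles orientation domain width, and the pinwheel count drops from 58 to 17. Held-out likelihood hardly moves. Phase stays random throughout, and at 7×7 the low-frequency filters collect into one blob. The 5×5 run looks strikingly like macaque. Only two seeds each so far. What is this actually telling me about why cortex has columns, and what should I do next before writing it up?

It shows that pooling correlated energies is sufficient for orientation domains on the sheet with random phase, but says little about why cortex needs columns. Your neighborhood sets the scale: doubling domain width predicts about 15 pinwheels from 58, close to your 17. The macaque resemblance at 5×5 may just be the right magnification, and the same pooling could be wired without spatial clustering.

Before writing, I would do the following:

1. Plot retinotopy and spatial frequency. Macaque has smooth retinotopy and repeating frequency domains, so your single blob is a mismatch worth reporting.
2. Plot each unit at its fitted Gabor center, colored by orientation, and test clustering against shuffled orientations. Topographic ICA is only locally retinotopic, so expect salt-and-pepper in visual space, which would undercut the macaque comparison.
3. Check the likelihood. If this is topographic ICA, its normalizer depends on the neighborhood, so estimate that with annealed importance sampling before comparing sizes.
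4. Run ten seeds per size, adding a 1×1 baseline. Shuffle trained filters across positions and rescore to measure what the arrangement contributes.
5. If domains survive in visual space, calculate pinwheels per squared column spacing, taking spacing from the Fourier peak. Animals give about π, but filtered noise can too, so also compare pinwheel neighbor distances against spectrum-matched surrogates.
6. Repeat 7×7 on a larger sheet, since 17 pinwheels implies only two or three periods across this one.

If the likelihood stays flat and shuffling hurts, your claim is that image statistics favor grouping similar filters on the sheet but leave domain size undetermined.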